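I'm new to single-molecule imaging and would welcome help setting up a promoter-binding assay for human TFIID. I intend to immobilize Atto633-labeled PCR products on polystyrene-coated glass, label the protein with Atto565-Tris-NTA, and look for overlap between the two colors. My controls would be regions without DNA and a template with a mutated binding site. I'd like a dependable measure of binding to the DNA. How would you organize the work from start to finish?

I would organize it around removing Atto633 as soon as you have located the DNA. TFIID labeled with Atto565-Tris-NTA appears to stick to that dye, producing the very overlap you plan to count. The contact may be between the two labels or between the protein and Atto633, so a different protein label might leave the problem intact.

Your controls would not resolve this. Regions without DNA measure only surface sticking. The mutant has its own dye, so signal there could mean either dye sticking or true binding to mutated DNA.

Work in this order:

1. Include an NdeI site in the Atto633 primer, positioned to release about ten nucleotides. Confirm that it is the only NdeI site in each product.
2. Put the anchor, such as biotin, on the other primer, so the promoter stays attached after cutting. Prepare the mutant the same way.
3. Immobilize the DNA, image Atto633, and save every position.
4. Digest with NdeI in the chamber. Expect roughly 95% of the dye to come off, though that figure doesn't tell you how much false binding goes with it.
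5. Wash out the enzyme and the freed ends.
6. Add labeled TFIID and score its arrivals against your saved positions, subtracting surface background as usual.

Bleaching may look like a shortcut because it also makes the spots vanish. It generally leaves dye remnants on the DNA, however, and whether they stick is uncertain.

To learn whether the dye matters in your hands, map the Atto633-labeled mutant in two matched chambers. Digest one, mock-digest the other, wash, and give both the same labeled TFIID at one concentration for one length of time. Distinctly more overlap where the dye remains indicates that the labeled end generates false binding.

For your label pair, make cutting the default from the first experiment onward.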